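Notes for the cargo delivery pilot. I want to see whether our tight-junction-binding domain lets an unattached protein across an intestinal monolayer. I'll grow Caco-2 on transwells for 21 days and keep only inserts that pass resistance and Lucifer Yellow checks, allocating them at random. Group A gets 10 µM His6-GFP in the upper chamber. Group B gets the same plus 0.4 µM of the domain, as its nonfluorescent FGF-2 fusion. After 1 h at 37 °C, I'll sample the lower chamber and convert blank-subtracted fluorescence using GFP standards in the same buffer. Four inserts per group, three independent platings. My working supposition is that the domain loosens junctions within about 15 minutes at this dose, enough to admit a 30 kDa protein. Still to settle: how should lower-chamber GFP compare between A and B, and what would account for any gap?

A mature Caco-2 monolayer has junctions that all but exclude a protein of GFP's size, about 28 kDa. Only traces cross, through rare leaks and transcytosis. If the domain loosens the junctions, GFP can diffuse between cells down its concentration gradient without being attached to anything. Opening at about 15 minutes leaves roughly 45 minutes of increased flux.

Could the FGF-2 partner change the monolayer by driving proliferation? That would require cells to divide during the assay. These are confluent, differentiated cells, a division cycle takes roughly a day, and exposure lasts one hour. Cell number will not change enough to affect transport.

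On my supposition, then, B should contain clearly more lower-chamber GFP than A, which should sit near the blank. The fold difference can't be predicted, because it depends on how far the junctions open, and even B should receive only a small fraction of the applied protein. Both groups start with the same GFP concentration, the fusion adds no fluorescence, and screening and random allocation make pre-existing leaks an unlikely source of a consistent gap.

I'll convert readings to picomoles transported, average the four inserts per group, and compare A with B within each of the three platings. If A is too low to quantify, I'll report amounts instead of a ratio. A reproducible excess in B would be accounted for by free GFP passing through the loosened junctions.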